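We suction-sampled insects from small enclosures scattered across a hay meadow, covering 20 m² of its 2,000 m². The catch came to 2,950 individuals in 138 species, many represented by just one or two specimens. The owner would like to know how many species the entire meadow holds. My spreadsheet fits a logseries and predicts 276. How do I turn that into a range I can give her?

Data like yours arise because a small sample catches nearly all the common species and only a chance selection of the rare ones. Half your predicted species were never seen, and their number is inferred from a curve fitted to that same small catch. The range must reflect both facts.

The tempting choice, Fisher's species-count variance at meadow size, reflects neither. It flattens out near α ln 2 however little ground you covered. Do this instead.

1. Take the observed values: s = 138, n = 2,950, sampled area a = 20 and total area A = 2,000.

2. Check the logseries with a chi-squared test on abundance classes. Expect roughly twice as many singletons as doubletons.

3. Solve s = α ln(1 + n/α), giving α ≈ 30. Then ω = aα/n ≈ 0.203, and S = α ln(1 + A/ω) ≈ 276.

4. Calculate U = S − s = 138, x = a/(a + ω) ≈ 0.990 and X = A/(A + ω) ≈ 1. The crucial formula is Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x). Its terms, about 138 and 175, represent chance in the unseen number and uncertainty in the fit. The standard error is about 18, where Fisher's formula would give 4.6. Report S ± 1.96 standard errors, or roughly 240 to 310 species.

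5. Verify it by simulation. Draw a species count from Binomial(S, p), where p = ln(1 + a/ω)/ln(1 + A/ω). Give each species an abundance k ≥ 1 with probability proportional to xᵏ/k, refit, and repeat. About 95% of the intervals should contain S.

Nonparametric richness estimators are no check on this, because they give lower bounds. Tell the owner that the range assumes a logseries throughout the meadow and ignores clumping. Other abundance patterns can make the estimate far too high, and field support extends only to doubling the sampled area.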